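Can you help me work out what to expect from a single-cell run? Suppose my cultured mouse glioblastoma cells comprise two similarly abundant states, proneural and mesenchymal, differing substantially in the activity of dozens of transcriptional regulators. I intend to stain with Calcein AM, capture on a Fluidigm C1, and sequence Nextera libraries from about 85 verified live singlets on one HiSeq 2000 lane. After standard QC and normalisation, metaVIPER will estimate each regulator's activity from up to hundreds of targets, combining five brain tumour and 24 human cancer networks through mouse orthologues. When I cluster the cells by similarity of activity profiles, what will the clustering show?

Single cells differ in how many genes are detected, so I would ask whether that could drive the clustering. One lane across 85 cells gives roughly one to two million reads each, which is ample, and QC removes the poorest libraries. Each activity score also pools up to hundreds of targets, so scattered dropouts mostly add noise. To dominate, they would have to outweigh coordinated differences in dozens of regulators, which is unlikely here. Expect two well-separated clusters of roughly 40 cells each, one with high proneural regulator activity (such as Olig2) and the other with high mesenchymal regulator activity (such as Cebpb and Stat3), perhaps with a few cells in between.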